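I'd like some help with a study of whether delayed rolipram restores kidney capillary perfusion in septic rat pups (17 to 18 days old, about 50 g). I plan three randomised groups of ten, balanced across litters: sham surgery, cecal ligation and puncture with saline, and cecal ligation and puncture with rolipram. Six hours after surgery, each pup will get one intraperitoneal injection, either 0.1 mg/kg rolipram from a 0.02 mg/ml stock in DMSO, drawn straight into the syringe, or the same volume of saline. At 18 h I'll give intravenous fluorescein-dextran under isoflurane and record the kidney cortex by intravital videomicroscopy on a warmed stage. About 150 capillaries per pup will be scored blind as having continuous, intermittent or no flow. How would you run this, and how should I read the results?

A saline control works for drugs given in water or with only a trace of solvent, because it assumes that the carrier does nothing. Here a 50 g pup needs 5 µg of rolipram, which at 0.02 mg/ml is 0.25 ml of undiluted DMSO. That is 5 ml/kg, or about 5.5 g/kg, given only to the treated group.

To mislead, the solvent would need to shift perfusion by an appreciable fraction of the drug effect, and at this dose that is likely. DMSO scavenges radicals, suppresses inflammation and alters vascular tone at gram-per-kilogram doses, any of which could improve septic capillary flow. Given neat, it also injures the peritoneum, draws fluid into the abdomen and can cause haemolysis and osmotic diuresis, which could worsen perfusion or survival. Meanwhile, the controls receive a small saline bolus. The twelve-hour interval offers little protection, since early effects can change the course of sepsis. The net direction is unpredictable, and blind scoring cannot separate solvent from drug.

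As written, the study would therefore compare rolipram plus a large DMSO dose with saline, and neither benefit nor failure could be attributed to rolipram. Instead, prepare 1 mg/ml in DMSO and dilute it 1:50 in saline, checking that it stays clear. The same 0.25 ml then delivers the intended dose in 2% DMSO. Give matching vehicle to septic controls and shams, and keep resuscitation, temperature and isoflurane consistent. Compare the percentage of continuously flowing capillaries per pup, report intermittent and absent flow alongside it, and record deaths before imaging. If sepsis lowers continuous flow and rolipram raises it towards sham values relative to vehicle, delayed treatment improves cortical perfusion. Calling that restoration also requires a separate six-hour group showing that perfusion had already fallen.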